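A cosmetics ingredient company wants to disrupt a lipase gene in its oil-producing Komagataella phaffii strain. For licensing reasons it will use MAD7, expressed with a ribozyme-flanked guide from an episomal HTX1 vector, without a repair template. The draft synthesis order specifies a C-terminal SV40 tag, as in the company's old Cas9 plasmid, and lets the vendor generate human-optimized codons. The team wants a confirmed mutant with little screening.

**Question 1. What should change in the order, and why?**

Both the nuclear localization signal and the handling of codons should change. Although SV40 serves Cas9 well, human-codon MAD7 carrying it rarely edits this host. Order full-length MAD7 without its stop codon, followed in frame by the K. phaffii Set7 signal and a stop. Leave SV40 out, since stacked signals are untested.

Specify the exact human-codon sequence of a gene validated with Set7, and forbid reoptimization. Synonymous versions can differ about fourfold, so a fresh one is a gamble. If no validated sequence is available, compare several or use the developer's E. coli-optimized gene with Set7. Host codons are no shortcut, because they can fail completely with Set7. Sequence and signal must be selected as a pair. As a smaller refinement, use the developer's E. coli guide scaffold.

**Question 2. How should the team check the construct?**

This advice rests on one locus in one vector system, so a pilot is needed. Target GUT1, transform an empty vector in parallel, and count transformants. Score 40–70 random colonies for poor growth on glycerol, and sequence several to confirm disruption. Low editing calls for another look at the signal and coding sequence as well as the guide. Scarce transformants suggest toxicity, although excess nuclear nuclease is an unproven explanation.

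**Question 3. How large should the lipase screen be?**

With an edited fraction p, the chance of at least one mutant among n colonies is 1 − (1 − p)^n. If p were 0.3, nine colonies would give about 96%. The pilot value may be optimistic for the lipase, because many MAD7 guides fail outright. The team should test several guides, update p from their results, and confirm the final clone by sequencing. Cas9 succeeds on more targets and is preferable if licensing and target sites ever allow it.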